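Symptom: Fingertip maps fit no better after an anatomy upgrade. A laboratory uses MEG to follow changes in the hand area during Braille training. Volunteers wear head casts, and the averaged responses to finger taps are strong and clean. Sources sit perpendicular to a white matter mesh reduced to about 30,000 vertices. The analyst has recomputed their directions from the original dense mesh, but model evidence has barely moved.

Cause: This is expected. Dense-mesh or patch-averaged normals turn white-surface dipoles by only about 10°, and MEG needs roughly 15° to register a change.

Remedy: Point each dipole from its white vertex w to the matching pial vertex p, using (p − w)/‖p − w‖. These link vectors depart from the normals by about 25° and usually fit better. Retain identical vertices when decimating both surfaces, then rebuild the lead fields.

Check: Support for this fix is limited, so invert the same recording both ways and look for a free energy gain above 3.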